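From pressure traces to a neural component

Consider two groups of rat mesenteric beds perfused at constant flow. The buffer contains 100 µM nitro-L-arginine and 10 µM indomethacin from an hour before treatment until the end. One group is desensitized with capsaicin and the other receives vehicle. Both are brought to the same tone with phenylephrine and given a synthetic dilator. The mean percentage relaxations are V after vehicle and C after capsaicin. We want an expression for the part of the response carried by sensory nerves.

Approximate the vehicle response as V = S + E + R, where S is sensory, E depends on endothelial nitric oxide, and R is the rest. Ordinarily, capsaicin removes S, but the peptide it releases can also remove most of E, while prostanoids keep acetylcholine relaxation normal. V − C can then overstate S.

Here nitric oxide synthase and prostanoid synthesis are blocked throughout in both groups, so E is already absent and prostanoids cannot compensate. Thus V = S + R and C = R. The usual subtraction, S = V − C, estimates the neural component under these conditions.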